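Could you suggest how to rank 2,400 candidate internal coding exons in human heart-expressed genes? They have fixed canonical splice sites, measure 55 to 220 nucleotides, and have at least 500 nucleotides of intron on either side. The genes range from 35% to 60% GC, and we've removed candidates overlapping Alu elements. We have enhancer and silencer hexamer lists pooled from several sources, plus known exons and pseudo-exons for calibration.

Alu copies are the familiar trap, since antisense ones can resemble exons without being spliced, but you've removed them.

The wide range of surroundings matters more here. Short patterns turn up by chance at rates set by local composition, so an absolute count confuses a distinctive site with a generous background. Counting inside your candidates alone would overrate pseudo-exons wherever the whole region is favorable, and bury real exons that are favorable only by local standards.

Let each candidate's introns supply its baseline. Real exons carry more enhancers and fewer silencers than their flanks, while most pseudo-exons match theirs. The contrast separates them better than exonic density, modestly for enhancers and more clearly for silencers.

Use the sense strand, and remove the exon's first and last 3 nucleotides. Take 100 intronic nucleotides on each side, skipping the 20 before the exon and the 6 after it, where splice signals skew composition. Scan the three segments separately for each list, counting a covered position once however many motifs overlap it. With De as the covered fraction of the exon and Di as that of the pooled flanks, calculate (De − Di) / max(De, Di), assigning zero if both are zero. Confirm that your pseudo-exons average near zero. Then cross-validate cutoffs, starting from above +0.14 for enhancers and below −0.22 for silencers, and put candidates that pass both at the top.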